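A hasty reader would call an EWS/FLI mutant dead because it barely activates a reporter driven by an isolated DNA repeat. Yet this gene-activating protein can work on the whole promoter, where nearby factors possibly assist it. A longer or shorter repeat would still lack those neighbours. Adjusting an isolated part need not replace what its surroundings supplied.

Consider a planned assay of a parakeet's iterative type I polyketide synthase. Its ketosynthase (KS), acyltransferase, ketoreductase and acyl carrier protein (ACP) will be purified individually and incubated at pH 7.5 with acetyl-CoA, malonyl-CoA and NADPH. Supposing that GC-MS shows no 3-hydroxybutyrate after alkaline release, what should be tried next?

The excised ACP corresponds to the lone repeat, and redrawing its boundaries may be equally fruitless. It can load normally yet support no condensation, probably because productive contact depends on tethering. A competent KS then appears dead.

Here, unusually, an unrelated part can stand in. *E. coli* holo-ACP naturally works untethered and can give product, although this rescue rests on one bird enzyme. Ideally, include it in the very first assay. Compare both carriers at 100 µM holo protein with 5 µM KS, verifying loading and KS priming by mass spectrometry. KS-dependent product with only the bacterial carrier points to the excised ACP. Two blanks are inconclusive, so suspect the KS fragment also and assay intact synthase.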